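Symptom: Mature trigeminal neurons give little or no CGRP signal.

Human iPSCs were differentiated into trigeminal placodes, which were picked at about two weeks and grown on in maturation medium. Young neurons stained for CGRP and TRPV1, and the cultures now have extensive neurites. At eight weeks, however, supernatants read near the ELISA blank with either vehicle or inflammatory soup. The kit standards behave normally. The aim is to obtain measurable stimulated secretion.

Likely cause: Picking has changed the neurons' identity. The flat cells left in the original dish probably supply an unidentified signal that maintains peptidergic fate. Early CGRP and TRPV1 occur with either fate, so they offer no reassurance. Persistent RUNX1 and RET without CGRP in mature neurons support this diagnosis.

Remedy: Start another differentiation and passage the placodes together with all the surrounding cells.

1. Prepare Matrigel-coated plates for about day 15.
2. Detach the complete culture with Accutase. Follow digestion by microscope and disperse gently into single cells.
3. Suspend them in medium supplemented with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin.
4. Multiply the growth area in cm² by 200,000 to obtain the total number of cells to seed.
5. Maintain the mixed culture until differentiation day 55 or beyond. Do not remove flat cells by sorting or antimitotics without testing the effect.

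Verification: Most cells bearing a neuronal marker should now also carry CGRP, and roughly half the neurons should react to 10 µM capsaicin. A 24-hour soup exposure should yield about three to five times the vehicle ELISA value. Run 80 mM KCl for four hours to show that the cells can secrete. Check that evoked release falls with 10 µM sumatriptan, added one hour ahead and kept in during stimulation. Give all conditions the same forskolin concentration, since it promotes release itself.

Fixes that fall short: Rat astrocytes can bring back CGRP expression and basal secretion in picked placodes, but they do not restore the soup response. Skipping the passage preserves fate at the cost of overgrowth. Polyornithine/laminin tends to give more apoptosis than Matrigel with forskolin.

Scope: Validation is sparse, so run the verification for each new line. This remedy is not established for dorsal root ganglion neurons made through neural crest.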